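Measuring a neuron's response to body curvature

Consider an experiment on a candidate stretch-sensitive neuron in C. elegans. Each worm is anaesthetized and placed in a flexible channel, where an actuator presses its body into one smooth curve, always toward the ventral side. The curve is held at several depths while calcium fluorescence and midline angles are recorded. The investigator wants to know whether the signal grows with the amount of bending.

Midline angles arise from whatever forces shape the body. During free crawling, undulation and turning both contribute, and their amplitudes tend to change oppositely, so they must be measured separately before a flat total is trusted. Here the actuator imposes a single curve on an anaesthetized animal, leaving no competing modes to cancel. The ordinary total is therefore appropriate. Sum the absolute inter-segment angles for each hold, plot the baseline-corrected calcium response against that sum, and estimate a slope for each worm. Then test whether the slopes are consistently positive across animals.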